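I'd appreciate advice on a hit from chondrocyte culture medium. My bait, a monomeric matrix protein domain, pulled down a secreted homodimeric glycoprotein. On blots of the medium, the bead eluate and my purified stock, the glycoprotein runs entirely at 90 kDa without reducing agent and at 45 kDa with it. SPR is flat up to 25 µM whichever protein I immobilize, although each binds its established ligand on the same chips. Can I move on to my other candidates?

Yes, you can. With a homodimer, I first ask whether the pull-down could have caught a free subunit that the SPR sample lacked. That is possible when the chains associate noncovalently, and a bait that recognizes their contact surface then misses the purified dimer both ways round. In that event I would split the immobilized dimer with a short acid injection, look for the signal to fall by half, and retest.

Your blots answer the question. The chains are disulfide-linked in the starting medium, in the captured material and in your stock. The beads thus recovered the same form that you put on the instrument, and low pH would not separate those chains anyway.

My plan would be the standard one. Look over the blank injections and reference channels, then archive the curves with the positive controls, which show that your immobilized proteins were active. Enter the pair as showing no detectable direct interaction in this buffer over the tested range. If you have a beads-only sample, see whether the glycoprotein appears there too, since background or a bridging protein could explain its recovery. Then spend your remaining bait on the other hits.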